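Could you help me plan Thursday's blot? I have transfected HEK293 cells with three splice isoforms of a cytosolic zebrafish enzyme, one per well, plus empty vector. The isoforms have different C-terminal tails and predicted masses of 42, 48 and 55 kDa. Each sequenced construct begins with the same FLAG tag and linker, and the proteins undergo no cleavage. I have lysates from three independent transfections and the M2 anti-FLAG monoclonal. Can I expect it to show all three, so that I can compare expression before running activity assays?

Go ahead with an ordinary anti-FLAG western, and expect it to detect all three isoforms if they are expressed.

Isoform coverage becomes uncertain when an antibody was raised against part of the protein itself. Its immunogen may reach into a spliced tail, so you would have to compare every isoform with that entire sequence before trusting the catalog description. Your antibody binds FLAG, which all three proteins retain in the same local context. Their tails do not change the epitope, and mapping would add nothing.

On Thursday, run equal amounts of total protein on a denaturing 10% gel, with the empty-vector lysate to identify background bands. Include a twofold dilution series of one positive lysate to establish the linear range. After transfer, record a total-protein stain, probe with M2, and take an unsaturated image.

Look for bands near 42, 48 and 55 kDa. Subtract local background, divide each signal by its lane's total protein, and compare isoforms within each transfection. You can then use those relative amounts to normalize activity measured in the same lysates.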